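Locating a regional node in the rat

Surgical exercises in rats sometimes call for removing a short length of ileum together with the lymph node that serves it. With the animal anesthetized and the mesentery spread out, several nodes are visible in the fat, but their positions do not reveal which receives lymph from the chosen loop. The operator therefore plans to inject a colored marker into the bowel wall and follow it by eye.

Try black Chinese calligraphy ink first. In mice, 10 µl placed subserosally remains local and marks the draining node within seconds. India ink and graphite, although equally black, leave a deposit without visible drainage, while 2% Evans blue or Chicago blue spreads too widely to single out a node. This ranking is qualitative, covers one brand of each ink and may not transfer to rats. Pilot the ink undiluted in rat ileum, and rely on it only if the deposit stays compact while a lymphatic and node darken within about a minute.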